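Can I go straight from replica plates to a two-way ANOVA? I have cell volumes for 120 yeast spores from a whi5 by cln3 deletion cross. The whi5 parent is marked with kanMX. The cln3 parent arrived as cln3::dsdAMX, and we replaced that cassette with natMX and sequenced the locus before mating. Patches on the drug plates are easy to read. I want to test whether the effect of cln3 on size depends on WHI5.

Assign the four genotype classes from your G418 and nourseothricin replicas, and use them in the ANOVA as planned.

The only reason to hesitate would be if CLN3 were still being followed on D-serine. Those plates can mislabel progeny considerably more often than antibiotic plates, without upsetting the controls or the segregation ratio, and you would then confirm that locus by PCR in every spore. The difficulty belongs to the D-serine readout. You removed dsdAMX before mating, so the strain's history has no bearing on your calls.

Keep to normal practice. Compare patches with both parents, retest doubtful ones, and check that each marker is near 1:1. Spot-check about 30 spores across the classes by PCR, extending this only if a locus shows confirmed mistakes.

Then take one mean log volume per spore and fit whi5, cln3 and their interaction. The interaction term answers your question, because it compares the effect of deleting CLN3 with and without WHI5.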